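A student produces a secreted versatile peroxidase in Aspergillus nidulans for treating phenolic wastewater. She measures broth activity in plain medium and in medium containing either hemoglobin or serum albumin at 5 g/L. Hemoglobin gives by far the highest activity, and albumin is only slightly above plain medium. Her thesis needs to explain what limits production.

**What would most people try first, and why might it fail?**

Most would add hemin, believing that albumin has ruled out a protein effect. However, proteins are not interchangeable. With manganese peroxidase in Aspergillus niger, even a strain lacking the protease regulator prtT can gain as much from heme-free soy or milk as from hemoglobin. Albumin delivers only a small share, and hemin may deliver none.

**Which experiment should she run?**

She should test autoclaved soy protein at 5 g/L and skim milk at 7.5 g/L against equal protein doses of filtered hemoglobin. She also needs plain, fresh-hemin and hemin-plus-protein cultures. All receive 5 g/L casamino acids and are assayed daily for four days.

**How should she interpret it?**

Using blank-corrected readings from the same day, she calculates (supplemented − plain)/(hemoglobin − plain). A result around one or higher shows that the host's own heme suffices for that titre. Heme supply becomes a priority only if hemin helps. Findings conflict even in A. niger, so her own cultures must settle the explanation.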